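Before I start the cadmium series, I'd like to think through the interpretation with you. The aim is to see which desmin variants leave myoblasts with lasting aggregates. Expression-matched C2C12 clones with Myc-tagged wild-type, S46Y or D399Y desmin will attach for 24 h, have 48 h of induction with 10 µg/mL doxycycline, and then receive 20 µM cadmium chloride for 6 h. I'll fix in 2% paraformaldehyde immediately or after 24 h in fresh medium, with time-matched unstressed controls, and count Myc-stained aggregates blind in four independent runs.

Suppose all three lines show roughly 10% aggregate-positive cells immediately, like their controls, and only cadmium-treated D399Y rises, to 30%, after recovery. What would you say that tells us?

Let's draw the time course: everything sits near 10% when the cadmium comes off, and only treated D399Y climbs afterwards. What else could give us that shape?

We can start with the switch. Tetracycline induction was worked out with soluble reporters such as luciferase, and it assumes that the inducer controls how much protein is made without affecting its fate. Desmin self-assembles, and doxycycline can interfere with some protein aggregation, so at roughly 20 µM we can't assume complete indifference. But every line and every unstressed control gets the same dose. To create our pattern, doxycycline would have to promote aggregation only in D399Y after cadmium, or selectively erase a threefold response in both other lines. It might shift the absolute percentages, but it is an unlikely source of the contrast. Could it chelate the cadmium instead? Millimolar calcium and magnesium compete for it, and any reduction in dose would again be shared.

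Next we look at the denominator, since myoblasts divide and cadmium can detach them. To get from 10% to 30% just by losing aggregate-free cells, we would need to lose about three quarters of them while keeping every positive cell. That would be obvious on the coverslip, and it would require the cells with aggregates to be the hardier ones. Growth arrest alone wouldn't triple the fraction either.

So we would read this as D399Y predisposing myoblasts to delayed, cadmium-triggered desmin aggregation, while S46Y behaves like wild type under these conditions. Plausibly, damage begins during exposure and takes hours to gather into visible aggregates, which immediate fixation alone would miss. We can run the series as planned. For "lasting", our claim is that excess aggregates are present 24 h after washout. Since they appeared during that interval, we would need a later time point to say how long they persist.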